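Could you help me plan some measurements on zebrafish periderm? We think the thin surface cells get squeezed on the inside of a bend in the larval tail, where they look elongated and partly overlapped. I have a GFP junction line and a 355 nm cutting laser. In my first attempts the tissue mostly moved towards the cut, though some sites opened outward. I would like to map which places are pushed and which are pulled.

Most people would start by colouring each site according to its direction of movement, but that could put false patches of tension on your map. Where thin cells overlap, a shot at a junction may also catch a nucleus underneath. In Drosophila amnioserosa, such hits are linked to outward motion in tissue that otherwise moves inward. The mechanism is unknown, and you will need to check whether fish behave similarly.

I would proceed in this order:

1. Bring a red histone marker into your line, and use pilot shots to see how far damage spreads.
2. Immediately before each cut, scan down through the nuclei. Keep at least that distance from all of them, whichever cell they belong to.
3. Make a separate set of cuts directly above nuclei.
4. Rescan afterwards, and let a colleague identify injured nuclei without watching the movement.
5. Count inward and outward responses for injured and spared nuclei separately.

Build the map from the spared group. Sites that still open are candidates for tension, while your earlier openings remain unexplained.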